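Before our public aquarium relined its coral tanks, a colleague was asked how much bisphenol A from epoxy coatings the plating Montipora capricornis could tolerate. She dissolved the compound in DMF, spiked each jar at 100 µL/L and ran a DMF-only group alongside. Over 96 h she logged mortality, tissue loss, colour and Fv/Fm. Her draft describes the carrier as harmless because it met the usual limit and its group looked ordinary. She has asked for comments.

The claim about the carrier is the main weakness. In the related Montipora digitata, DMF under the usual limit can cause ejection of mesenterial filaments, the threads used in digestion. Mortality, tissue loss, colour and Fv/Fm may reveal nothing even at about fifteen times the limit. Her control could thus look ordinary with or without stress. The evidence covers only one clone and does not say whether DMF alters other chemicals' effects, so her estimate is uncertain rather than disproved.

Bisphenol A is soluble enough for a repeat without carrier, which I recommend.

1. Saturate seawater by stirring it with excess compound in glass at exposure temperature for no less than 48 h. Wait at least an hour, then collect the middle 80% with a glass pipette, leaving solids behind.
2. Make seawater dilutions downward from that stock. Run a range-finder first, as corals can bleach at concentrations hundreds of times lower than those that kill.
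3. Allocate six fragments to every group, one per jar. Include plain seawater and 80 µg/L CuCl₂ (38 µg/L nominal copper), which should produce bleaching with survival and Fv/Fm intact.
4. Transfer fragments to new solutions at 48 h. Analyse fresh and spent water, and change it more frequently if more than 20% is lost. Quote mean measured values unless 100 × measured/nominal is within 80–120%.
5. Photograph under fixed conditions and rescale greyscale gains across all jars as 100 × (value − minimum)/(maximum − minimum).
6. Compare the seawater group with the limits proposed for M. digitata: none dead, one at most with tissue loss, initial Fv/Fm no lower than 0.45, and scaled bleaching within 30%. Slight paling is normal.
7. Advise the aquarium from the bleaching EC50 or LC50, taking the lower.

If she must retain DMF, she should bring it down to about 6 µL/L or less, identical in every dosed jar. She can check her own species by examining seawater and solvent controls under a stereomicroscope for ejected filaments and deep polyp retraction. An occasional untreated fragment will eject filaments too. If either sign is commoner with DMF, she should lower it further and report that the results may be confounded.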